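Dear student,

An electrophysiologist would expect identical electrode grids to give a fair comparison of brain-wave speeds. Yet coarse grids exaggerate speed more for finely structured waves, probably by averaging away opposing delays, and the slower condition can come out ahead.

Yeast geneticists face something similar when they read small volume gain before division as a missing brake. Gain depends on growth rate too, so slow growers get flagged despite normal timing. Both measures mix the wanted quantity with another.

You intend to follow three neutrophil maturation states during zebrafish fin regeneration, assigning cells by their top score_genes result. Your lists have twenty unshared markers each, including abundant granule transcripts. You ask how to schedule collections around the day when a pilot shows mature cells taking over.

That day depends on which score leads, and an unwanted contribution can change the leader. Marker abundance acts here as wave structure and growth rate did above. A boosted mature list would make you sample too early, and a penalized one too late.

Binned controls fit abundant markers badly, so even unshared lists get separate offsets that can crowd related states into one label. I can only suspect this in fish, so check whether one signature wins in every independently staged group. Before booking collections, adopt Adjusted Neighborhood Scoring: pool all pilot days, omit markers among the 50 most expressed genes, and subtract each marker's closest-matching window of 100 non-signature genes. Schedule around the shift in those scores.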